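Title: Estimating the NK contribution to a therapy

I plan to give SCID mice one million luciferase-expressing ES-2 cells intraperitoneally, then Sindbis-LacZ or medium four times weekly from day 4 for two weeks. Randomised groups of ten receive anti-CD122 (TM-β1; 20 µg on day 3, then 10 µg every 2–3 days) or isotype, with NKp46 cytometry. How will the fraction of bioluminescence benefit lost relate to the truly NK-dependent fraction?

Let's draw four groups: medium and Sindbis, each with isotype or anti-CD122. We measure the Sindbis benefit within each antibody condition, so faster baseline tumour growth after depletion isn't mistaken for lost efficacy.

What else could the antibody hit? CD122 is the shared IL-2 and IL-15 receptor beta chain, and the main other cells rich in it are memory CD8 T cells and NKT cells, which SCID mice essentially lack. Monocytes and macrophages express little compared with NK cells. To shift our answer by twenty percentage points, they would need, for example, to supply half the benefit independently of NK cells and lose 40% of that activity directly to the antibody. That is unlikely at these doses. Any macrophage activation lost because NK-derived interferon gamma disappears properly counts as NK-dependent. Related ILC1s may also be affected, but probably contribute much less.

Could depletion be incomplete instead? Ten micrograms spread through a few millilitres gives roughly 20 nM antibody, replenished every few days, against a small target population. That should suffice, and NKp46 staining checks it independently of CD122 masking. We would include peritoneal cells late in treatment, since Sindbis recruits NK cells there.

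With depletion confirmed, we expect the fraction of benefit lost to approximate the truly NK-dependent fraction. We calculate it as one minus the benefit under anti-CD122 divided by the benefit under isotype, using the same scale for both, such as log reduction in bioluminescence against the matching medium group.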